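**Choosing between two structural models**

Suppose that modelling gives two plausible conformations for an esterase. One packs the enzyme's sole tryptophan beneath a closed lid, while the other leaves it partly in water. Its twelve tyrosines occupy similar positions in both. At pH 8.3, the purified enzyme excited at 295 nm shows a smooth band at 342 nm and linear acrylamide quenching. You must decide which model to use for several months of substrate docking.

Most people would match 342 nm to partial exposure and choose the open lid. Yet a closed lid could give the same data. Proteins sometimes lower a tyrosine's pKa to 7-8, and a residue with a pKa of 8 is about two-thirds ionized in this buffer. Tyrosinate absorbs at 295 nm and emits at 340-345 nm, dragging a buried tryptophan's apparent peak toward longer wavelengths. The mixture can still yield one band and linear quenching.

The choice therefore starts with a mutant lacking the tryptophan, measured under identical conditions and at equal concentration. If it is essentially dark, the original evidence favours the open model. If it fluoresces, that evidence cannot decide. A rise in its 295 nm absorbance as pH passes through the working range would suggest tyrosinate, without proving it.

To recover information about the lid, substitute 7-azatryptophan at the site, excite at 310 nm and observe near 380 nm. Verify normal catalysis and the absence of this band in unlabelled enzyme. Then repeat the quenching and measure anisotropy decay. Ready quenching with a correlation time near 1 ns favours the open model, although mobility alone does not establish exposure.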